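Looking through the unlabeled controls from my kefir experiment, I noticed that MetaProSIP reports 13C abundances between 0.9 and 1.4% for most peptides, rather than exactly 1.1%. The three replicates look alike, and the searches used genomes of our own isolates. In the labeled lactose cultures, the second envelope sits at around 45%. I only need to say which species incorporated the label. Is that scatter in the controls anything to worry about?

No, that's normal. Each value is fitted to a few isotope peaks, so noise readily moves it a few tenths of a percentage point around the natural 1.1%. Your replicates agree, and an envelope at 45% is far beyond that scatter.

Go ahead and assign species using peptides unique to each isolate. I'd call a species labeled when at least three such peptides show a clear second envelope, say above 10% 13C, in replicate cultures but not in the controls. Report the peptide count, median enrichment and labeling ratio for each.

Describe them as incorporating lactose-derived carbon, since some may have picked it up through galactose, lactate or ethanol released by their neighbors.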